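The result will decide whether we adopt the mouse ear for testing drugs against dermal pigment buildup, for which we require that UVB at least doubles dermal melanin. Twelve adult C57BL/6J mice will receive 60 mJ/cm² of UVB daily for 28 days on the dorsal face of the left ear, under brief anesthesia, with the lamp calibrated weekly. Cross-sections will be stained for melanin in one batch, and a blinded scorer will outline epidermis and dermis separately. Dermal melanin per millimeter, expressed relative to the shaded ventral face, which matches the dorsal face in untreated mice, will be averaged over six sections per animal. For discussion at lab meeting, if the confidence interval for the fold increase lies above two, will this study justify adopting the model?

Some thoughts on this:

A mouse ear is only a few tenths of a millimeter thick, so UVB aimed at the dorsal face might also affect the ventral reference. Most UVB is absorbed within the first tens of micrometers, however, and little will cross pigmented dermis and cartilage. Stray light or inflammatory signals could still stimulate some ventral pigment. That would shrink the ratio, but any ventral loss would inflate it, and the design cannot detect either change. Equal faces in untreated mice establish only a common starting point.

Although nothing in the protocol would predict it, experimental results indicate that the shaded dermis loses melanin as the exposed dermis gains it, leaving the total near normal. Support for this is limited, and movement of pigment between faces is only a suspicion. If the total is conserved, however, a dorsal rise to 1.4 times baseline leaves the ventral face at 0.6, giving a ratio above 2.3. The threshold would be passed with a 40% local gain and no net buildup.

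The study as designed would therefore show only asymmetry and would not justify adoption. Include sham-irradiated mice, processed alongside the others, and judge doubling against their dorsal dermis. Compare the ventral face and the two-face total with the shams as well, which will reveal any loss. The need for that baseline is clear, even though the size of the bias is uncertain.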